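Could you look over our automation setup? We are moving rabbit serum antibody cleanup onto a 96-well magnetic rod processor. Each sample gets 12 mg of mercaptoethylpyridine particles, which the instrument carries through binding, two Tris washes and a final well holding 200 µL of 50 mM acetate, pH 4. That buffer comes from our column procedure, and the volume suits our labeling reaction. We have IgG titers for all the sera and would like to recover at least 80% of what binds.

Your final well needs both stronger acetate and more liquid. It holds 60 mg/mL of particles, so weak buffer will probably leave most IgG on them, even at a lower pH. Unlike a column, a well gets no continuous supply of fresh eluent.

1. Keep binding and washing in 50 mM Tris-HCl, pH 8, with no added salt or water rinse.
2. Fill the elution plate with 0.5 M acetate, using 0.08 M sodium acetate and 0.42 M acetic acid brought to pH 4.
3. Dispense 600 µL per well to reach 20 mg/mL. Plan on about three quarters coming off, against about half in 200 µL.
4. Program ten minutes of mixing and watch that the clumps disperse.
5. Add a second elution plate to clear your 80% goal, then concentrate and exchange buffer for labeling.

Experience elsewhere is inconsistent, so first devote a row to 0.05–1 M acetate at your real loading. Measure IgG specifically, dividing the amount eluted by feed less unbound and wash amounts. Run a gel too, since albumin carryover rises with buffer strength. Adopt the lowest strength that reaches your goal.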